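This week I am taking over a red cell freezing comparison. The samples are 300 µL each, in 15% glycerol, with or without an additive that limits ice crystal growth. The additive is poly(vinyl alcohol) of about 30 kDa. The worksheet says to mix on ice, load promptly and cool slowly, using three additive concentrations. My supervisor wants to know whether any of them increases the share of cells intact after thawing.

Mixing on ice and freezing promptly is the usual routine, and it can backfire with a small molecule such as β-PMP-Glc. That compound needs several minutes at room temperature, perhaps to enter cells or interact with their membranes, and otherwise can do worse than glycerol alone.

My additive, though, is a 30 kDa polymer. It stays outside the cells and acts on the ice there, so it is in place once it is dissolved and mixed. I have no reason to add a warm incubation series, and I will follow the worksheet.

I will prepare all three concentrations and the glycerol control on ice, nucleate at −5°C, and hold for five minutes. After cooling at 1°C/min to −40°C, the tubes will go to −80°C. I will thaw them at 37°C and take percent integrity as 100 × [1 − (1 − fractional hematocrit) × supernatant hemoglobin / total hemoglobin]. If a concentration fails to beat the control, I will report that it did not help under these conditions.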